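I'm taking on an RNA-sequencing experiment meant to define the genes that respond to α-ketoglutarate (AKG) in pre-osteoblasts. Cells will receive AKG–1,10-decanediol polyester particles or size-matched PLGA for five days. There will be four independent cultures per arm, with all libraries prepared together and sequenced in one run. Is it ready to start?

Batch effects would be the obvious worry, but everything is being processed together.

I'm less comfortable naming a treatment after just one of its breakdown products. When a vehicle releases something that the control lacks, responses to that substance get credited to the cargo. These cells will swallow the AKG particles, with one decanediol per AKG, while taking up little PLGA. Decanediol particles suppress differentiation, probably partly by diol toxicity, so my "AKG signature" could show bone genes moving the wrong way.

It isn't ready. The diol can decide the direction of the response, so I need one picked for tolerability instead of slow breakdown. I'll use 1,8-octanediol, whose particles promote differentiation, condensing it with equimolar AKG for 36 hours at 120 °C under vacuum. Before paying for libraries, I'll confirm that alkaline phosphatase and mineralization exceed untreated, diol-only and PLGA controls. I'll also sequence the diol-only arm, and describe the resulting genes as responding to the particles.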